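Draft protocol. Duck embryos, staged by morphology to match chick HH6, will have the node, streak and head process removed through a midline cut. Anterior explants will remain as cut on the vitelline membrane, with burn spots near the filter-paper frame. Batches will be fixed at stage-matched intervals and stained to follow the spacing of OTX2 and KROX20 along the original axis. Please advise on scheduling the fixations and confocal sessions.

Comments. Ducks develop more slowly than chicks, but staging by morphology already allows for that.

The schedule assumes that a split, unrestrained tissue will hold its orientation between samples. Yet freed edges can fold and travel as they grow, and a series of fixed specimens can make their journey look like a changing pattern of expression.

Here the cut separates the neural plate halves, and burns out by the frame leave ample room. In chick, such halves collide and extend backwards into the slot, often placing OTX2 behind KROX20 within a day. I suspect that duck will behave similarly, though this needs checking. If so, your later batches could suggest a repatterning that never occurred, and the confocal time would be spent measuring folds.

Closing the slot and confining the explant tightly preserves orientation in chick, so establish that in duck before booking.

1. Clear yolk and saline, and ease the sides together with an eyelash knife until they touch.
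2. Burn spots at about 250°C around the whole explant, close to its edge, trying several distances.
3. Recheck contact, record the axis, and film these beside explants prepared as drafted.
4. Choose a distance that avoids scorching. Success should appear as a healed midline, no backward protrusion and OTX2 anterior to KROX20.
5. Set fixation times from those movies, and then book the confocal.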